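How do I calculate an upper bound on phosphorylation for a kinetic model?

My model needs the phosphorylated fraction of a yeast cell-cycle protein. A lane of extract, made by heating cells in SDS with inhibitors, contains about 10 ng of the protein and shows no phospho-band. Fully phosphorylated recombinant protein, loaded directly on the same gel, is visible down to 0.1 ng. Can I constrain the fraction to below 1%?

You cannot yet, because that division assumes complete recovery of the phospho-signal. The bound is really the detection limit divided by the product of target loaded and fractional recovery. At one-tenth recovery, your 1% becomes 10%, and near zero there is no useful bound. Hot SDS extraction can abolish a phospho-signal despite inhibitors while total protein stays detectable, and a directly loaded standard misses that loss.

Freeze duplicate pellets from one flask. Put one through your existing protocol, and break the other with glass beads in cold Triton buffer containing NaF, EDTA and protease inhibitors. Load the latter in SDS buffer without heating, with about 50 µg of each extract on one gel, and probe with both antibodies.

If a band emerges and is absent from a site mutant, discard the 1% calculation and calibrate afresh with that preparation. A raw phospho-to-total ratio is not an occupancy. If both lanes remain empty, estimate recovery by adding your standard before lysis, and treat the resulting bound as provisional. Nobody knows how common this loss is, so check before constraining the model.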